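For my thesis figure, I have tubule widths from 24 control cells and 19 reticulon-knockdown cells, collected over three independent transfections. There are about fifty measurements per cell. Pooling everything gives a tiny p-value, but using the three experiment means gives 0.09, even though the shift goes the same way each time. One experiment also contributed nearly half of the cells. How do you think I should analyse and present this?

Treat the transfections as your replicates (n = 3), because pooling counts related measurements as independent and exaggerates significance.

1. Average within each cell, then across cells for each condition in each experiment. This stops the large experiment dominating.
2. Use a paired t-test if control and knockdown ran side by side. If your 0.09 was unpaired, pairing may lower it, but report the result either way.
3. Draw a SuperPlot, with cells as small dots coloured by experiment and experiment means as large symbols joined in pairs.
4. Give the mean difference, 95% confidence interval and cell counts.

If it remains 0.09, describe a consistent shift whose size is uncertain. If the claim is central, add two or three transfections, fixing that number beforehand, since more measurements per cell won't help much.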